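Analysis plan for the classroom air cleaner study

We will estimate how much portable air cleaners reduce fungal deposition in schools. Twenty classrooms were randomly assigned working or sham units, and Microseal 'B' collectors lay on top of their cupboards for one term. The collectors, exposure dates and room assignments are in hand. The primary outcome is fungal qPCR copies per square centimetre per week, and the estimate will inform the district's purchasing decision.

These data arise when spores settle onto glue, are broken open, and release DNA that is purified and amplified. A low value can therefore reflect either clean air or failed recovery. We will not extract dried acetone or ethanol washings, since that route can leave both groups undetectable and conceal any benefit.

The collector itself will be milled, as its adhesive withstands beads. Three 3 × 1 cm cuttings per room will be loosely folded, touching only at the edges, in separate PowerSoil Pro tubes holding 800 µL of lysis buffer. Each will receive two sets of three 45-second cycles at 4.5 m/s, with 15-second intervals and ice after each set, before purification into 36 µL.

Recovery should roughly match that of spores added by pipette. Because validation is limited and indoor catches can be small, we will first compare spore dilutions dried on film with film-free equivalents, including blanks, and identify the lowest reliably detected load.

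We will then compare room-level log deposition between groups, treating values below that limit as censored.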